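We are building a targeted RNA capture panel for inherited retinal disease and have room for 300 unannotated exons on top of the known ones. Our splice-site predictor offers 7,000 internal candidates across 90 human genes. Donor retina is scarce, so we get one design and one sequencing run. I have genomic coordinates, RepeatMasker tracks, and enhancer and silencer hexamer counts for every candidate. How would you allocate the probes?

Your yield depends mostly on which 300 you choose, and I would rescore them first. Your present counts reward candidates whose whole neighborhood is rich in enhancers or poor in silencers. Authentic exons tend to stand out from the introns beside them, particularly in their lack of silencers, so measure that difference.

1. Retrieve each candidate in the direction of transcription and drop three nucleotides at either end.

2. Retrieve two 100-nucleotide intronic windows, leaving gaps of 20 before the candidate and 6 after it. The gaps keep splice signals out of the background. Flag candidates shorter than 46 nucleotides or with an intron shorter than 126, where performance is unknown.

3. Using hexamer lists merged from several sources, scan each piece independently and label every nucleotide as covered or uncovered.

4. For each list, compute (De − Di) / max(De, Di), where De is the candidate's covered fraction and Di is the covered fraction of both windows together. Enter zero if neither has a match.

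5. Run the same code on annotated exons and on repeat-free pseudo-exons with good splice sites. Expect the exons to average roughly +0.25 for enhancers and −0.4 for silencers, and the pseudo-exons about zero.

6. To get one ordering, try logistic regression on the two contrasts plus splice-site strength. That combination is unproven, so compare it with your existing counts on held-out genes. Alternatively, cross-validate separate cutoffs, beginning above +0.14 for enhancers and below −0.22 for silencers.

7. Rank antisense Alu candidates against unspliced Alu pseudo-exons. Their naturally low silencer content could otherwise fill your panel with repeats.

Give most probes to the leaders, but reserve some for weaker candidates with independent RNA evidence, because young and rarely included exons stand out less. Discrimination is only moderate, so expect many targets to yield no junction reads. Choose any terminal exons or alternative boundaries by other means.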